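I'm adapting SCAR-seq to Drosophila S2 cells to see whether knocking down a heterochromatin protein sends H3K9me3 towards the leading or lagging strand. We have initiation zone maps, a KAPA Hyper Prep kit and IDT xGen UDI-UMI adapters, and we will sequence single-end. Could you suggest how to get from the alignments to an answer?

Add a mouse sample: H4K20me2 from MCM2-2A embryonic stem cells, which favours the leading strand. Your library setup appears to return the nascent strand's complement in mouse cells, so your fly assignments could be backwards too.

Handle everything identically and score forward and reverse alignments as (F − R)/(F + R), without adjustment. Around mouse initiation zones, expect the control to run from negative on the left to positive on the right. Should it be reversed, first try multiplying both species' scores by −1, one time only. Interpret the knockdown using whichever sign restores the control's known bias.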